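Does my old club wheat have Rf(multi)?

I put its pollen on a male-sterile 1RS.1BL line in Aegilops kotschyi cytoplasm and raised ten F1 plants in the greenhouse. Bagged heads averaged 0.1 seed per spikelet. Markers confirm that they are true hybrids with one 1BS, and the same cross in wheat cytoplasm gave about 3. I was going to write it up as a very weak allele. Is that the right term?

You can't call it weak yet. Wheats with a perfectly good Rf(multi) sometimes give F1s like yours, and then restore normally in the first backcross with the same single copy. Your control only tells you that the failure depends on the cytoplasm. It can't pin it on 1BS.

Use your F1 as the mother, which keeps the kotschyi cytoplasm, and cross it to the 1RS.1BL maintainer. Run your markers on the seedlings and save the half or so with 1BS. Bag them and score each plant, with a known one-copy restorer, the sterile line and wheat-cytoplasm plants growing alongside.

Most likely they will match the one-copy restorer at roughly 2 seeds per spikelet, and you can report a functional allele. If they stay sterile, backcross further and try a second tester before concluding otherwise.

Don't just sow your few selfed seeds and look for 3:1. Pollen without the restorer competes badly here, so the sterile class can nearly vanish.

Nobody knows why these F1s fail. Genetic background is plausible, but the evidence is thin.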